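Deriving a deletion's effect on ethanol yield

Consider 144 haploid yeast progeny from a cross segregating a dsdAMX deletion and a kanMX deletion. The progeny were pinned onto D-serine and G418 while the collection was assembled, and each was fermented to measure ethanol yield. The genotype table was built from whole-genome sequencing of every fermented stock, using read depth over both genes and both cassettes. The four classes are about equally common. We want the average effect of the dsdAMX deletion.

A hasty estimate would understate the effect if its groups came from faulty D-serine calls. With balanced alleles and random, symmetric error rate e, groups with true means A and B average (1 − e)A + eB and (1 − e)B + eA. Their difference is (1 − 2e)(A − B), although segregation remains 1:1. This is why plate-scored dsdAMX needs molecular confirmation.

Here every genotype comes from sequence reads, so D-serine growth contributes nothing to e. No additional PCR or correction is needed. Subtract the mean yield of noncarriers from that of carriers.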